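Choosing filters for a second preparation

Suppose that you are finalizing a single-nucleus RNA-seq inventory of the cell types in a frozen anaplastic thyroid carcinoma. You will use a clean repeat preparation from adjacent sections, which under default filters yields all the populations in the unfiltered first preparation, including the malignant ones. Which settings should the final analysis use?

Use the defaults. A 5% mitochondrial limit causes trouble in this cancer when a large high-mitochondrial cluster holds populations, including probable tumor nuclei, that are scarce outside it. Your repeat preparation recovers the same populations under ordinary filtering, so strictness sacrifices no cell type. Correct ambient RNA, remove doublets and apply your established gene and count thresholds. Exclude profiles with more than 5% mitochondrial UMIs, then normalize, cluster and annotate with several markers per lineage. Build the inventory from those nuclei.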